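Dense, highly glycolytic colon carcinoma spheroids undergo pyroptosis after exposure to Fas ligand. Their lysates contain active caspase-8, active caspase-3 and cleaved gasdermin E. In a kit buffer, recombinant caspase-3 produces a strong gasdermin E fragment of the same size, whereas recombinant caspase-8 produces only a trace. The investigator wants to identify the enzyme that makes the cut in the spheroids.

**1. What does the matching fragment establish?**

It cannot separate the candidates, because both cut at Asp270.

**2. How could the kit mislead?**

Its buffer is near neutral, while glycolytic spheroids may acidify. Limited evidence indicates that caspase-8 cuts gasdermin E much better at pH 6.5 and may bypass caspase-3 in acidified cells.

**3. Which experiments would decide?**

Run the digests at pH 7.4, 7.0 and 6.5 alongside enzyme-free tubes, and compare cleaved fractions on one gel. Measure intracellular pH in treated spheroids to see which condition applies, then knock down each caspase individually.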